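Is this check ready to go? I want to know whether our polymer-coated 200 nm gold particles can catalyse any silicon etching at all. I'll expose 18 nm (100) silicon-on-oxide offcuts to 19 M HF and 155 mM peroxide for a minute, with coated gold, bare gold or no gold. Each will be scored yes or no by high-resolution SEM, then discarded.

You're driving a reaction fairly hard in very little material, which can turn a tidy product into an untidy one. At that peroxide level, expect active particles to move sideways and cut fine slits, probably because the oxide stops them sinking. Anyone needing round pores would have to drop to about 20 mM.

For that to mislead you, though, your score would have to depend on shape, and it doesn't. A slit demonstrates catalysis just as a round hole does. Your bare gold tests whether the bath works, and your gold-free piece reveals any background attack. Run it as written, with your full HF precautions, and count any cutting beyond that background as a yes.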